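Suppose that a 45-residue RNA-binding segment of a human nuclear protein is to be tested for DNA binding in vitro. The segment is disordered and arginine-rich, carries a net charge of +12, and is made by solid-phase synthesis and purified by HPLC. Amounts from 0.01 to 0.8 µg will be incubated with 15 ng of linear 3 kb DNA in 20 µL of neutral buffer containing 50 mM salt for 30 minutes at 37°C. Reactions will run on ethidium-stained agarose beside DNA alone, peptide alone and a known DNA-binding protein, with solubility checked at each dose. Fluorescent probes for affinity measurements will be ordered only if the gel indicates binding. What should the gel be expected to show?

How much positive charge meets the DNA in each tube? At about 330 daltons per nucleotide, 15 ng supplies 45 picomoles of phosphate. Taking the peptide as 5.5 kilodaltons, the doses supply about 22 to 1,750 picomoles of net charge. The titration therefore runs from half neutralization to nearly fortyfold excess, crossing equality near 0.02 µg.

Might the complexes fail to form, or separate during the run? The peptide spans roughly 0.1 to 7 micromolar, and 50 mM salt only modestly screens so many arginines. Association is very likely at the upper doses, and low-salt running buffer should help preserve it.

Where does the bound DNA go, then? A few peptides add little to a two-megadalton molecule, so low doses should barely move it. Near neutralization, DNA loses both the charge that drives migration and the repulsion that keeps molecules apart. It can condense into aggregates that stick to the tube, lodge in the well or wash out of it. Would the solubility check catch that? It should exclude gross peptide precipitation, but nanograms of condensed DNA can leave a solution looking clear.

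Would that DNA still be visible? Ethidium needs a few nanograms in a sharp band, so 15 ng leaves little margin for smearing, and condensation also excludes dye. Strong binding could thus produce an almost empty lane, which the known binding protein need not reproduce. Nuclease digestion would look similar, although it is unlikely with a synthetic, HPLC-purified peptide, and DNA alone checks the buffer.

I expect, with fair confidence, a free band that fades abruptly as the dose rises, perhaps with signal in the well, and no discrete shifted band. The risk is mistaking that disappearance for a failed assay and withholding the probes. I would treat a duplicate high-dose reaction with SDS before loading. If the intact 3 kb band returns, count the disappearance as binding, possibly nonspecific, and order them.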